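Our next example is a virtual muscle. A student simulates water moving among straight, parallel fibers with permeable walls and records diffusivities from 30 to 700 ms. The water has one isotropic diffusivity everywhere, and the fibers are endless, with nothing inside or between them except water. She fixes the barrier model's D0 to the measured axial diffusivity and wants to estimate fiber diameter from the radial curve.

Should she proceed? In living muscle we would hesitate, because axial diffusivity probably exceeds the D0 that describes radial motion, and imposing it makes fibers seem smaller and more permeable. But look at what she built. Nothing obstructs movement along the fibers, and the water's intrinsic diffusivity is identical in every direction. Her axial measurement therefore is D0, apart from sampling noise. She should use it unchanged, fit the membrane time τ and density ζ to the radial data, and obtain diameter from 2√(D0·τ)/ζ, just as she intended.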